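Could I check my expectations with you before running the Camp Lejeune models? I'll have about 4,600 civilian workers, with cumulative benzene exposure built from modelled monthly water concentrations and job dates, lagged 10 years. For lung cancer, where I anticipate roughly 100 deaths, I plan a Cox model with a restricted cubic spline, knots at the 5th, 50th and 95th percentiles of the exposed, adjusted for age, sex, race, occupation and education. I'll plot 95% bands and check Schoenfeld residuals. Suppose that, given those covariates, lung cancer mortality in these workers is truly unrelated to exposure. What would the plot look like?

A restricted cubic spline with three knots gives the model just two exposure terms, one linear and one for curvature, with straight tails beyond the outer knots. The knots set where the curve can bend, while the deaths determine how much it bends and in which direction. If both coefficients are zero, you get a horizontal line.

So could your knot placement manufacture a shape? Cumulative exposure is probably right-skewed, which would put the first two knots fairly close together and the third far out. That influences where a chance hump or dip appears. But under your supposition, both true coefficients are zero wherever the knots sit, because every such spline can represent a flat line exactly. To inflate the false-positive rate, you would need to try several placements and keep the most striking, and you have fixed yours in advance. Roughly 100 deaths is also adequate for two exposure terms plus those covariates.

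I would therefore expect a curve that stays near a hazard ratio of 1 over the range where most workers lie, with some tilt or a single gentle bend from sampling noise. If zero exposure is your reference, the band will pinch to nothing there and become widest at the highest exposures. Only about five deaths or fewer would be expected beyond the top knot, so the fitted line may drift noticeably up or down in that region, inside a broad band.

Most likely the 95% band will include 1 throughout. Because it is pointwise, it will occasionally exclude 1 over some stretch, and the two-degree-of-freedom test for exposure will be significant about one time in twenty. The Schoenfeld residuals for the exposure terms should show no systematic trend over time. In short, expect a plot compatible with a flat line at 1, and run the models as planned.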